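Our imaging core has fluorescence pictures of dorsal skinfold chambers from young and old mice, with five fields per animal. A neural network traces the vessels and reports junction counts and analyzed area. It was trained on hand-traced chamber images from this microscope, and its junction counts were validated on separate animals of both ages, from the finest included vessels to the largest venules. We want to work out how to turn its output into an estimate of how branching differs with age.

The calculation follows from how a count is produced. Dye fills the vessels, the network reduces them to centerlines, and meeting points become junctions. For any field,

reported count = true junctions + false junctions within vessels + duplicates + artifacts − misses.

The second and third terms can dominate when a model trained only on chick membrane and fundus photographs meets chamber fluorescence. It may turn one thick vessel into a mesh, which adds many junctions and little length. Counts can then be about ten times too high beneath a pleasing overlay, and the widest vessels must be inspected first.

This network, however, learned from chamber images on the same microscope, and its counts have been validated across both ages and the full range of widths. No transfer to unfamiliar images is taking place. We can therefore use the reported count as our estimate of the true count and derive the usual analysis.

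1. Counts depend on which vessels are included, so retain the definition and settings used in validation.
2. Blurred or obscured fields hide vessels, so apply the normal quality exclusions without knowing the animal's age.
3. Larger areas contain more junctions, so calculate each mouse's density as D = total junctions / total analyzed area.
4. Fields within a mouse share its biology, so treat each D as one observation.
5. For each age group, calculate the mean m and standard deviation s of D across its n mice.
6. Estimate the age difference as m_old − m_young. Because the groups are independent, its standard error is SE = √(s_old²/n_old + s_young²/n_young).
7. If the densities are roughly normal, report the difference ± t × SE, taking t for a 95% interval with Welch's degrees of freedom.

The result can be read directly as a difference in junction density, with no further recount or correction.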